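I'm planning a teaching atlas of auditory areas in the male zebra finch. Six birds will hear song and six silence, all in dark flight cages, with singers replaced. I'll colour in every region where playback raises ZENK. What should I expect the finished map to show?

Your groups are free to differ in more than the thing you assigned, and anything else that lifts the measurement will be coloured in too. Disease genes look exaggeratedly distinctive in interaction networks for a similar reason: they come disproportionately from functions that are unusually connected already.

Your listeners will come disproportionately from birds in motion, since half or more may hop despite the darkness. Movement induces ZENK around the song nuclei, so expect true auditory areas, such as the caudal mesopallium, mixed with movement areas that your students would learn wrongly.

Allow twelve or more playback birds to keep six, refining that with a pilot. Count movements blind on infrared video, covering the session and the previous hour. Before viewing sections, set a stillness threshold from resting controls. Build the atlas only from awake, silent birds that meet it, in both groups.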